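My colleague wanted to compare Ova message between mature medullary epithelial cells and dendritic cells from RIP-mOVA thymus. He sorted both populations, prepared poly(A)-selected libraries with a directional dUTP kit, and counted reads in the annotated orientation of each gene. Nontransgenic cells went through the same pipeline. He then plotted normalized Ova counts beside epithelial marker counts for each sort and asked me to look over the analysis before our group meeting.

The analysis is appropriate, and he can present it as a comparison of sense Ova RNA.

I would have hesitated over ordinary qPCR or unstranded sequencing. Standard qPCR finds Ova in multiple antigen-presenting subsets in RIP-mOVA thymus, whereas RIP-OVAhi gives signal only in mature medullary epithelium. Antisense transcripts may contribute to the wider pattern, because conventional cDNA yields the same PCR product from either strand.

His libraries preserve orientation, however, and his counting uses it. Apart from the small leakage seen in routine library quality checks, antisense reads are already excluded. Separate reverse transcriptions for each strand would spend RNA answering a question that his data already address.

He should finish as usual by comparing normalized counts across independent sorts, taking background from the nontransgenic samples, and using the epithelial markers to judge carryover. Any dendritic cell signal that survives those checks should be reported as sense transcript, whatever the promoter would lead us to expect.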